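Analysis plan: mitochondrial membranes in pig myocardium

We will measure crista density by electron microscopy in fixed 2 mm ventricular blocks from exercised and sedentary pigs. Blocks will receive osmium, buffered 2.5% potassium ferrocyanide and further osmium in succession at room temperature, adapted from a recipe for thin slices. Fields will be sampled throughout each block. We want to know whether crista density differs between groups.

Ferrocyanide duration will be settled before any study block is stained, because uneven contrast could alter how many cristae we detect. In brain, this bath progressively removes osmium from the surface inward and can disintegrate tissue after extreme exposures. However, 90 minutes can leave gradients in 2 mm brain blocks, whereas 17–22 hours with subsequent osmium can stain them well. The extent of loss in heart has not been established, so we will choose the time by experiment instead of copying or scaling it.

1. Spare 2 mm blocks will receive 1.5, 6, 12, 18 or 24 hours of ferrocyanide, with all other processing identical through embedding.
2. Peripheral and central electron micrographs will be scored for membrane clarity and damage.
3. Weak centers will prompt confirmation of osmium penetration and a longer bath. Pale or damaged peripheries will prompt review of the later osmium step and a shorter bath.
4. If no duration satisfies both regions, we will change protocols.

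Both groups will then be stained on the one accepted schedule, and mean crista density per animal will be compared.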